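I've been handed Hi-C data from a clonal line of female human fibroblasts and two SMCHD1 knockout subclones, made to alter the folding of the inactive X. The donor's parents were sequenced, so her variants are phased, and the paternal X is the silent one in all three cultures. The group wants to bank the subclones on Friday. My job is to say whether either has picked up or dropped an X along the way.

First I need to restrict the counts to trans pairs, those linking different chromosomes. Using everything is tempting, given how sparse human variants are, but cis pairs can make the inactive X look more plentiful than it is. Could I just divide by the starting line? No, because a refolded X may carry a bigger bias, and I would mistake the remainder for cells with an extra copy.

So I'll deduplicate, require mapping quality of 30 or more on both ends, and drop X–X pairs. Each end needs its own informative variant. I'll plot paternal/maternal counts per autosome, set aside obvious outliers, and pool the rest. The X's paternal/maternal ratio divided by that pooled ratio is my answer. A value near 1, within the normalized autosomal scatter, means balance, though 2:2 would look the same.

The support for this comes from a few mouse lines, and the mechanism is unsettled. I'll rerun with cis pairs to see whether the excess appears here, and request genomic DNA ratios and a karyotype before banking.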